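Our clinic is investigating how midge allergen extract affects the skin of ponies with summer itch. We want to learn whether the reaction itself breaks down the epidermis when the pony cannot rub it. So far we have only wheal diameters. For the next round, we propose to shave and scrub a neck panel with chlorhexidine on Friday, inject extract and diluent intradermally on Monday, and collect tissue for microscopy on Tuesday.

Clip the panel gently and delay shaving until just before Tuesday's biopsies. The reason follows from where an ulcer can originate.

Ulcerated area is the area lost to preparation plus any additional area lost to injection and allergen. Friday's shaving and scrubbing can leave microscopic ulcers and dermatitis on Tuesday, even in skin that looks normal. Wherever preparation has already removed epidermis, the allergen can add no visible loss. Extract minus diluent may therefore understate its effect, so the first term must be made small.

To measure that term, compare prepared, uninjected skin with untouched skin. To isolate the allergen, prepare and anaesthetise extract and diluent sites identically, and include diluent-only ponies to check for systemic responses. Score epidermis, papillary dermis and reticular dermis separately and blind, then compare within ponies.

Only ulceration above the prepared background counts against the allergen. Equally ulcerated controls leave your question open. Evidence on healing time is lacking, and late shaving is a reasoned but untried remedy, so confirm intact control epidermis in a few preliminary biopsies.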